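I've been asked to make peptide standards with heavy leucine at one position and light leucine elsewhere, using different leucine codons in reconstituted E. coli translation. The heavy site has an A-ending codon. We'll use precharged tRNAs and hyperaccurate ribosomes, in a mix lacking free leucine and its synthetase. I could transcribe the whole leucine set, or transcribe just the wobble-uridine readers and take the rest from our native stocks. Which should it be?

The obvious worry is that spent tRNAs will be reloaded with the wrong isotope, but without the synthetase nothing can reload them.

What holds my attention is that the second route puts molecules of two different origins in pursuit of the same sites. When opportunities are fixed, each component's success depends on what its neighbours take. I remember that adding extra oxygenase to a lysate can actually slow the reaction, probably because the surplus takes scarce partner proteins away from complexes that would otherwise work. Something added to boost output ends up depriving something else.

My native stocks would be that well-meant addition. Their modifications probably help them with EF-Tu and the ribosome, enough to win some encounters at a mismatched codon. I'd get light leucine at the heavy site, and might blame the isotope's purity. Nor can I count on the ribosomes, which turn away a wobble G facing the codon's last A but let a wobble C through.

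So I'll transcribe the whole set, since readers of similar strength keep to their codons better, and stay with hyperaccurate ribosomes, since transcripts alone aren't enough. First I'll give each tRNA its own leucine isotopologue, confirm equal charged amounts, and run single-codon reporters with 5 µM of each for 30 minutes at 37 °C. I expect the intended reader to get about three quarters or more, which may fall short for a standard, so I'll choose the heavy site's codon from the measured shares.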